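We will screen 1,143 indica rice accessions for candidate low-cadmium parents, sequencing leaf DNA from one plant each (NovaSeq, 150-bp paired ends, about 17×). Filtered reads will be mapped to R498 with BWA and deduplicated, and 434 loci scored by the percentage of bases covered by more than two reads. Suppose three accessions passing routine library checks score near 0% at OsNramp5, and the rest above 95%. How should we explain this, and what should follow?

Coverage breadth falls to zero when a sequence is absent, or when its reads are never sampled or cannot be placed. Sampling cannot account for this result. At 17×, the idealised chance that a base receives two reads or fewer is roughly one in 100,000. Real coverage is more uneven, but it will not erase a gene several kilobases long in libraries that pass routine checks.

Mapping failure is also implausible. R498 is itself indica, differences among indica alleles are normally well within what BWA tolerates, and scores above 95% in the other 1,140 accessions show that this locus sequences and maps well. A divergent allele would still retain coverage over conserved exons.

We will inspect flanking depth and split or discordant reads to define the missing interval, identify any neighbouring genes lost, and see whether the three share one event. A junction PCR paired with an internal amplicon will confirm the genotype in the seed stocks and provide a breeding marker.

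OsNramp5 is the main route for root uptake of cadmium and also carries manganese. We will therefore grow the three alongside intact controls in cadmium-contaminated soil, measuring grain cadmium, manganese status and yield.

We will read the result as homozygous deletion of all or nearly all of OsNramp5, and advance these three accessions as strong candidate low-cadmium parents.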